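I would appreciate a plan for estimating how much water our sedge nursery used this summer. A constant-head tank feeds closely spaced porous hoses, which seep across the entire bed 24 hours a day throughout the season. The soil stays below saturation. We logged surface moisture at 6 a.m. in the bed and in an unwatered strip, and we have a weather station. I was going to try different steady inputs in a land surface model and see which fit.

Go ahead with steady inputs. They mislead when watering is really pulsed, because pulses can hold modeled soil wetter for the same total. With 0.01 cm³/cm³ translating into 20% or more, treating morning watering as steady can add about half to the estimate without spoiling correlation. Your hoses seep all day and night, so a steady input already describes them.

1. Check the model against the unwatered strip for an offset, and leave the bed's extra wetness in the data.
2. Run about 100 constant rates, centered on a reasonable guess, for each 16–24-day stretch.
3. Give each a weight of exp(−Σ(observed − simulated)²/(2σ²)), where σ is the standard deviation of reading error, and normalize.
4. Remove rainfall from the weighted average input, resample the states for the following stretch, and add up the season.

Reports from different labs are mixed, and sensitivities for rain-like watering may not carry over to hoses. Calculate Δmoisture/Δirrigation for your bed, and confirm that you can recover a known total from simulated readings.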